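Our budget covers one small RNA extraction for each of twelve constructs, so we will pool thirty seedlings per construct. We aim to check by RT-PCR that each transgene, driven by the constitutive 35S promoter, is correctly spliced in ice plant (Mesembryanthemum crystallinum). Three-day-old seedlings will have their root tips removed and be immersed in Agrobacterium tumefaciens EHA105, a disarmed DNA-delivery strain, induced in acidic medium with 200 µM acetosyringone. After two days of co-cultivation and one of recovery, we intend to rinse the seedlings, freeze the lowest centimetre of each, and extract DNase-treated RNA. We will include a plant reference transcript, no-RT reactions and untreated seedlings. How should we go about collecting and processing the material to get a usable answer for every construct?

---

The lowest centimetre is only worth freezing if that is where the transgene is expressed. Does 35S guarantee that? It drives transcription in most tissues, but only in cells that have received the DNA. Cutting the root tip suggests that delivery will concentrate at the wound, as it does in ordinary explant transformation. Here, though, the whole seedling is immersed, and acetosyringone induces the bacteria without any need for wound signals. Cotyledons and hypocotyl could take up as much DNA or more, and I cannot tell which tissue ice plant will favour. Pooling thirty seedlings smooths out individual variation, but cannot rescue sampling the wrong part of all thirty. The reference transcript would still amplify perfectly.

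Would keeping everything dilute the signal too much? If expression were confined to the root and the rest added four times as much RNA, the fivefold dilution would cost just over two PCR cycles. Discarding the expressing tissue could cost the whole answer. At a few milligrams each, thirty seedlings should also be near the capacity of one small extraction, and their watery tissue is unlikely to overload it with RNA.

Could something else imitate failed splicing? Leftover plasmid could, but DNase and the no-RT reactions cover that. Bacterial RNA is harder, because rinsing leaves attached Agrobacterium, and 35S can be active in it. Bacteria cannot remove spliceosomal introns, so they could supply an unspliced product that needs reverse transcription and is absent from untreated seedlings. Their transcripts generally lack long poly(A) tails, which offers a way to favour plant messages.

I would therefore rinse, blot and freeze whole seedlings, grinding each pool completely for its single extraction. I would then prime the cDNA with anchored oligo(dT) and amplify across the introns, treating a correctly joined product as evidence of plant splicing and any remaining unspliced band as ambiguous. I am unsure that root-only sampling would fail, but fairly confident that whole seedlings give all twelve constructs a better chance.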